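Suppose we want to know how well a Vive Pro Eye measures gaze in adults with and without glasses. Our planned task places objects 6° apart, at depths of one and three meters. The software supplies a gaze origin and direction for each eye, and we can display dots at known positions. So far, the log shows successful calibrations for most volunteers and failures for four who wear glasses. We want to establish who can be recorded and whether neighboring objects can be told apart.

Begin with how a sample is made. Infrared illuminators light the eye, cameras image it, and calibration maps those images to gaze directions. The wearer's view depends on visible light from the display, so tracking can be blocked while the picture remains clear.

Now add glasses. As they enter the headset, they tend to fold its bottom rubber flaps against the lenses and over the illuminators. A failed calibration therefore reflects the fitting as well as the person, and cannot by itself justify exclusion. Fog also degrades the eye image. The procedure follows from clearing both obstacles.

1. Warm the headset until its lenses and the glasses remain clear during wear. No fixed duration is established.
2. Most importantly, fold the flaps down while easing the headset on, and check that they stay there. Every refitting needs the same care.
3. Calibrate with glasses on. On failure, remove, inspect, refit, and retry. Only then try the volunteer's own contacts.

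The share of failures this prevents is unknown, so invite the four back and see. Reflections and distortion remain even with good illumination, which means that error must also be measured.

4. Show head-fixed dots across the task's positions at both depths. Drop the first 0.5 seconds of each, while the eyes arrive, and keep the next second.
5. For unit gaze vector g and unit eye-to-target vector t, compute θ = arccos(g · t). The mean of θ gives accuracy, and its standard deviation gives precision.
6. Count identical consecutive samples, since software may repeat old values during tracking loss. Examine each eye, since combining them can conceal a bad one.

Objects 6° apart have a boundary 3° from each center, so refit when errors approach that size. Expect typical errors of roughly a degree, growing away from the center and with glasses. Gaze regions must therefore be sized from pilot data that include glasses wearers.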